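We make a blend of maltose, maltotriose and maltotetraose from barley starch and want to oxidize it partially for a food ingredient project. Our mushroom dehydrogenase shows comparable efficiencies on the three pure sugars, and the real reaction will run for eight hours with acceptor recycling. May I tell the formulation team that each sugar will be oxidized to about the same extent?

Check in the blend first. Sugars that react alike separately can be consumed unequally together, possibly with longer chains leading, although evidence is limited and may not extend to your enzyme.

Run the blend in triplicate under your actual conditions, sampling several times before any sugar is exhausted. Quantify each sugar and its acid by calibrated chromatography, and confirm that their sum holds steady to exclude hydrolysis. From the fractions converted, calculate ln(1 − fA)/ln(1 − fB) for each pair. Promise even oxidation only if those values stay near one.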